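An implant-shaped hole in a tissue section looks like proof that the body absorbed the implant. With aerogel, a stiff and porous material, the slice may simply have slipped off the slide during staining, possibly because it barely touched the adhesive. Routine baths can remove the very thing that a procedure depends on.

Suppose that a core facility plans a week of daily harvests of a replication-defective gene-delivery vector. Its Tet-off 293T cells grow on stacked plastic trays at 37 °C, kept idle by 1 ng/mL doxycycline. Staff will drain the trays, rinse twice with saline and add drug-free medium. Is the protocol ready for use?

Once again, a poorly secured layer faces a series of baths. These cells cling weakly to their trays, as the slice does to its slide. Rinsing tends to leave the week's yield lower and more erratic, probably by unsettling them, and staff might respond by washing harder, believing that leftover drug was responsible.

Egg albumin can hold aerogel down, but the usual cell adhesive, poly-L-lysine, brings no gain here. The protocol should lose its rinses instead, because refeeding dilutes the drug enough to start production. A litre added to 20 mL of residue cuts it about fiftyfold. Staff should drain gently, refill promptly but slowly with warm drug-free medium, discard and replace that after one day, and begin harvesting after two.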